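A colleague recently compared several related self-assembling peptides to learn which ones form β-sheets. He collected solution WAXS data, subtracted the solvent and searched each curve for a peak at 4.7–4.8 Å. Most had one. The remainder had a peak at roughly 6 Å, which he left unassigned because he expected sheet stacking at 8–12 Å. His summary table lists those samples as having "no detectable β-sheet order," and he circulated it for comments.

That table entry should be changed, because the measurement does not establish a loss of sheets. Whether a reflection appears depends on the entire lattice. In an oblique arrangement, strands may retain their spacing and yet contribute no peak there. He also dismissed stacking too early, as sheets can sit about 6 Å apart.

For now, the entry should read: "Different packing, possibly reflecting sheet stacking; β-sheets are not excluded."

To resolve it, he should exchange out trifluoroacetate and collect amide I infrared spectra in D₂O, with samples equivalent to the X-ray ones in age, counterion, acidity and concentration. The deciding feature is a strong, narrow band close to 1620 cm⁻¹. Some disorder near 1650 cm⁻¹ would not cancel it. Cryo-EM and small-angle scattering should then establish whether there are fibrils.

With both findings, he can write "differently packed β-sheets." Without the band, he should explore other conformations. The stacking explanation has only limited precedent, so it remains a proposal unless he tests it by diffraction from oriented fibrils.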